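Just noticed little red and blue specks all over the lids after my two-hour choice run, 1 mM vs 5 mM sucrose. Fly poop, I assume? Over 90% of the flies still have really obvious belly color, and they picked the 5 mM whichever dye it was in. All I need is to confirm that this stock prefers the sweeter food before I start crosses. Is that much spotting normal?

Yes, that's fly poop, perhaps with a little regurgitated food, and plenty of spotting is normal after two hours of good feeding. With over 90% of flies clearly colored and 5 mM winning in either dye, you've confirmed that the stock prefers the sweeter food. Go ahead and start your crosses.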